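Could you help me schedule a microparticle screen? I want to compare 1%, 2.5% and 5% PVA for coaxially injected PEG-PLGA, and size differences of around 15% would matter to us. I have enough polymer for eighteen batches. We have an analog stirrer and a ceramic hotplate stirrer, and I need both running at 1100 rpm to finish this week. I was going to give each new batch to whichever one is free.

Assign the stirrers in advance, making three independent batches of every PVA level on each, in random order. Two models at one setting can differ by about a third in mean particle diameter, roughly twice the difference you care about. Using whichever is free could put most of one formulation on one machine.

Keep the vessel type, bar size and needle identical. Treat 5% PVA as your reference, measure at least 200 particles across its three batches on each stirrer, and size the other conditions likewise. Look for rough particles at low PVA.

Using the eighteen batch means, fit log(mean diameter) = formulation + stirrer + interaction. Check that the PVA trend holds on each machine, and give separate estimates if its strength differs.

Keep the stirrer in the design even if replicates look excellent or a 1/rpm calculation suggests that the motors could hardly differ enough. Replicates inherit their machine's bias, and nominal speed does not capture agitation. Little evidence exists on which models differ, so let your reference batches show how yours compare.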